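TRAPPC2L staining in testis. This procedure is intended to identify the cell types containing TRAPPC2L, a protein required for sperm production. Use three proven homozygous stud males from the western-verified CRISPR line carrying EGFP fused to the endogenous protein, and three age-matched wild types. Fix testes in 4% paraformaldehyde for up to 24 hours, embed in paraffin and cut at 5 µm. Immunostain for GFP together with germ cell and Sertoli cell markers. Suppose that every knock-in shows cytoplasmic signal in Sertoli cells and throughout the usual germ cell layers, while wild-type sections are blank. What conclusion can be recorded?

If this map turned out wrong despite blank wild types, where would the error have entered? Those sections address autofluorescence and nonspecific antibody binding, but they cannot tell me whether the tagged protein behaves like the native one.

EGFP is larger than TRAPPC2L, so it could plausibly disrupt function and leave me staining a defective protein in an abnormal testis. But these males are homozygous, so all their TRAPPC2L comes from the tagged allele, and they have sired offspring although the protein is required for sperm production. The usual germ cell layers are also present. The fusion must therefore work well enough for its essential job. A subtle defect remains possible, but it would have to change which cell types contain the protein, which is unlikely with expression driven from the endogenous locus.

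The wild types also could not reveal free EGFP cleaved from the fusion and lingering in later cells. The western verification argues against substantial cleavage, and a trace would hardly explain signal throughout the epithelium. Finally, I wonder whether Sertoli processes wrapping the germ cells could mimic germ cell staining. That would give thin outlines, whereas the co-stained markers let me assign signal to the cytoplasm of the germ cells themselves.

I would record that TRAPPC2L, detected as a functional endogenous EGFP fusion, is present in the cytoplasm of Sertoli cells and of germ cells across the seminiferous epithelium in all three males. This does not establish which of those cell types needs it for sperm production.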